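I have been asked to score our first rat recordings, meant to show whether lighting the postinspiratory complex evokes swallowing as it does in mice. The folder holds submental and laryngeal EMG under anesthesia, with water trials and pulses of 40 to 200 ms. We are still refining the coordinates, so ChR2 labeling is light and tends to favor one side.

I can't take two active channels as proof of swallowing. In mice, patchy expression like ours can drive both out of sequence. That evidence is thin and may not transfer, so each rat's water trials will set my reference.

I'll subtract submental from laryngeal peak time and plot burst length against pulse length. Swallows should give positive lags, hold their length and outlast short pulses. Clear double bursts with negative lags, contained in the pulse and lengthening with it, get their own atypical category. Otherwise I might report swallowing that never happened.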